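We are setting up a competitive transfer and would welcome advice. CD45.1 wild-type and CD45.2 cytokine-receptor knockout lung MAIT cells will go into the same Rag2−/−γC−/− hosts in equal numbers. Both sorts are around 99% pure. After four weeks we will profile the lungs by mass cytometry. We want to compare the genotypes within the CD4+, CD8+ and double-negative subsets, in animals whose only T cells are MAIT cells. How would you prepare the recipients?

Add a short course of anti-CD4 and anti-CD8 soon after transfer. Otherwise, conventional T cells from either sort can make up around a tenth of the T cells within a fortnight. Gating them out afterwards cannot undo their influence in the animal.

You might expect this to erase two of your three comparisons. However, once the graft has expanded, MAIT frequency is only slightly altered and all three subsets are present in approximately normal proportions, whereas conventional T cells are undetectable. Whether this reflects regrowth, lower sensitivity or changing coreceptor expression is unknown.

1. Prime both donor strains with your established bacterial protocol, and collect lungs after seven days.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, and record each genotype's subset split.
3. Mix them equally and inject 10^5 cells in total intravenously.
4. Inject 0.1 mg of each antibody intraperitoneally on day 2 and again on day 5 or 6. Do not add maintenance doses, since preservation cannot be assumed with continued treatment.
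5. Allow at least two weeks from transfer for stabilisation. Your four-week harvest meets this requirement.
6. Analyse all three subsets within each genotype, and run hosts given antibody but no cells as controls.

Pilot this with treated and untreated recipients first. The supporting evidence is sparse and descriptive, and your knockout could respond differently, particularly if it expands poorly. Check that tetramer-negative T cells disappear and that treatment leaves the genotype ratio similar. Compare subsets with the input as well, and obtain absolute counts, because removing contaminants inflates the MAIT percentage by itself.

Finally, residual depleting antibody can block metal-tagged reagents just as it blocks fluorescent ones. If the CD4 or CD8 channel looks empty, try a noncompeting clone before concluding that the cells have gone.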